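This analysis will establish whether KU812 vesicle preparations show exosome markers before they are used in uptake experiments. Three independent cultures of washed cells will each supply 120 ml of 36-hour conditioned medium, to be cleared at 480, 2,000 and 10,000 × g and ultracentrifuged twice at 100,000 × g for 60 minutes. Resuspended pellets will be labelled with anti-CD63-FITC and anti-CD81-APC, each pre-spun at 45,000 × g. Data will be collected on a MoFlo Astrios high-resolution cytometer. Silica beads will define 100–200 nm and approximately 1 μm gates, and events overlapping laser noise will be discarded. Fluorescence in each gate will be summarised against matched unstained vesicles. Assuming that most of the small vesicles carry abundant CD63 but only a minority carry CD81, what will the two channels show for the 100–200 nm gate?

Small vesicles should largely survive the clearing spins and pellet at 100,000 × g. Some will be lost in each supernatant or to aggregation, but changing the marker ranking would require strongly selective loss of CD63-bearing particles, which sedimentation is unlikely to cause.

At labelling, antibody aggregates could masquerade as positive vesicles, and unstained controls would not expose them. The 45,000 × g spin removes most such aggregates while leaving soluble conjugates available. Remaining free antibody scatters too little to enter the gate, although it can raise the fluorescence baseline. Antibody-only and detergent-treated samples would help size that contribution, which should be modest after dilution.

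At detection, vesicles scatter less than silica beads of equal diameter, so the gate selects somewhat larger vesicles than its label implies, and the smallest disappear with the noise. Those retained would need a very different marker composition to reverse the result, and nothing here suggests that. They also have more surface for antibody binding, which eases the last concern, the relative dimness of FITC. Sparse antigen could be missed, but abundant CD63 should shift the distribution on this instrument, even if some events overlap the unstained sample.

The 100–200 nm gate should therefore show a clear CD63-FITC increase over unstained vesicles, while CD81-APC shows a small positive tail or slight shift, with most events near background. That supports the presence of exosome-associated markers, with positive percentages applying to the detectable vesicles only.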